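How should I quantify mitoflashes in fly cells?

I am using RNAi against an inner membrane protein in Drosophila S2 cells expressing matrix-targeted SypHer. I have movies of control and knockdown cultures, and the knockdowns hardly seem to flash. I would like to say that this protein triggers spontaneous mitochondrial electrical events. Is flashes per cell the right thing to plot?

Best answer: That plot would leave your claim untested. SypHer shows the alkalinization that accompanies a voltage drop, and your knockdown could remove it while the drops carry on.

Reimage with TMRM, capturing both channels together. Pick out the sharp, reversible TMRM dips first, then ask whether SypHer brightens at the same time and place. Plot dips per cell per minute and the proportion with flashes. Fewer dips would support a triggering role. Labs disagree on how generally this holds, so test whether nearly all dips flash in your control fly cells.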